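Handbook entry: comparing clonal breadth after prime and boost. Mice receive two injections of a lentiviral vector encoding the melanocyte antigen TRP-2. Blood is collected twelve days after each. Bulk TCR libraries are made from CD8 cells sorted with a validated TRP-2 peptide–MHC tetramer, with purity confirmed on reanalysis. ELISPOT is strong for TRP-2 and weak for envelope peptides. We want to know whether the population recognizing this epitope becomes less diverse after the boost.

When libraries come from unsorted blood T cells, responses to the vector preparation can lower diversity, and crediting the antigen requires sequenced empty-vector controls. These libraries contain cells of verified specificity, so that ambiguity is largely removed. Use the ordinary within-mouse comparison. This question needs no empty-vector sequencing arm.

1. Record the sorted cell count and purity of each sample. The number of cells limits how many clonotypes you can find, however deeply you sequence.

2. Process all libraries with the same error correction and clonotype definition. Sequencing errors create false rare clones, and inconsistent filtering can look like a biological change.

3. Use comparable cell inputs and downsample to equal depth, counting unique molecules where available. Boosted mice often yield more tetramer-positive cells, and a larger sample reveals more clones.

4. Calculate D = exp(−Σ p ln p), where p is each clonotype's frequency in the sorted sample. This gives the effective number of equally abundant clones recognizing the epitope.

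5. Calculate log10(D_boost/D_prime) for each mouse. Negative values indicate narrowing. Pairing matters because even inbred animals recruit largely individual repertoires.

6. Report the mean log ratio with its confidence interval, and show every animal. The mouse is the unit of replication, so additional reads do not increase the sample size.

7. Track the leading clonotypes and V/J usage across the two bleeds. This shows whether established clones gained ground or others overtook them. Treat the absence of a rare clone cautiously, since a small bleed can miss it.

8. State the result directly as the change in diversity among circulating cells specific for this TRP-2 epitope. Keep the claim to that population, because other epitopes and the whole blood repertoire may behave differently. Report ELISPOT alongside it as evidence of cytokine secretion, which sequencing does not measure.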